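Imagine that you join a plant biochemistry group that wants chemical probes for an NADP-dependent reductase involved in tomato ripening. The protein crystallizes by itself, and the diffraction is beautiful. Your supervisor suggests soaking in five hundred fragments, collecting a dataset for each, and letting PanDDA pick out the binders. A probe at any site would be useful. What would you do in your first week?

I hope you would grow some crystals with NADP as well. Collect a few datasets from each form, and compare the density and B-factors of the loops around the cofactor site.

Why bother, when the diffraction is so good? Resolution tells you that most of the crystal is well ordered, and says little about any one loop. In an enzyme missing its cofactor, the loops that normally hold it can be disordered. PanDDA looks for density that departs from the other datasets, and such loops can bury real binders under false events. We don't know whether the tomato enzyme behaves that way, which is why we look.

If NADP orders the loops, screen co-crystals. You surrender one pocket in return for a readable screen. If the loops are already ordered and alike across the apo crystals, try a small apo pilot. If they are disordered in both forms, go after another construct or crystal form. And if you have no way to make the comparison, include the cofactor.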